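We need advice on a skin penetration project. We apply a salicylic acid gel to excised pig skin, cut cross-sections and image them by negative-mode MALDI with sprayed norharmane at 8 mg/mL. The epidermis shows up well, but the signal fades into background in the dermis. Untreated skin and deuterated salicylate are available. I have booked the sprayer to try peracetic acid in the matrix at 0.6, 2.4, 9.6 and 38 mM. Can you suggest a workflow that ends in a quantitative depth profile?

Each pixel records salicylate that was drawn into wet spray and then desorbed from the dried matrix, so brightness depends partly on how that matrix crystallizes. In 10 mg/mL norharmane, roughly 5 mM peracetic acid gives small, even crystals and can about double the signal. At 1 mM little changes, while 10 mM leaves you worse off than omitting it. Your 2.4 and 9.6 mM levels could fall on opposite sides of the benefit.

1. Replace your series with 0, 2, 3, 4, 5 and 7 mM. This is the most important change. It covers both 5 mM and the equivalent molar ratio for your matrix: additive in mM = 0.5 × matrix in mg/mL, or 4 mM. That scaling is untested, and the guidance comes from one recipe on other tissues, so your screen must decide.

2. Dry equal droplets of 1 mM salicylate onto untreated sections, in triplicate for each level, making sure to cover dermis.

3. Prepare the matrix in 70% acetonitrile with 0.1% trifluoroacetic acid. Apply 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.

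4. Express mean droplet intensity at m/z 137.02 relative to the zero-additive sections. Also compare background peaks, including m/z 154.97 and 248.96.

5. View the coating on the skin by polarized light or electron microscopy, since crystals on adjacent glass can mislead. Adopt a level with fine, consistent coverage and an improvement beyond replicate variation. If two are tied, use the weaker one, because overshooting costs signal quickly.

6. In gel-treated skin, check that salicylate has not spread during spraying, which could mimic penetration. Confirm the 137.02 to 93.03 fragmentation and verify that untreated skin is blank. Extra m/z 93.03 in ordinary spectra would suggest degradation.

7. For the depth profile, spray deuterated salicylate with the chosen matrix and calibrate the intensity ratio separately for epidermis and dermis. Reserve that ratio for quantification, as it hides enhancement common to both compounds.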